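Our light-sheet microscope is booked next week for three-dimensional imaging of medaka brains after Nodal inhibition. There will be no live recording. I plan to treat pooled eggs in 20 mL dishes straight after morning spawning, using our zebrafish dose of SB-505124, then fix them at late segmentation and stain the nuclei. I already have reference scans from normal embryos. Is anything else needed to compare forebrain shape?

Sort the pool by stage before adding any drug. Unlike zebrafish, medaka exposed ahead of the blastula stage tend to break apart, so morning treatment could leave nothing to fix. Transfer only blastulae, stages 10–11, into 7.5 µM inhibitor (15 µL of 10 mM stock per dish), and keep them there until fixation. They should stay whole while developing severe brain defects, somite loss and, commonly, cyclopia. How well this holds across strains is uncertain, so examine a spare batch and its solvent controls under a stereomicroscope before your booking.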